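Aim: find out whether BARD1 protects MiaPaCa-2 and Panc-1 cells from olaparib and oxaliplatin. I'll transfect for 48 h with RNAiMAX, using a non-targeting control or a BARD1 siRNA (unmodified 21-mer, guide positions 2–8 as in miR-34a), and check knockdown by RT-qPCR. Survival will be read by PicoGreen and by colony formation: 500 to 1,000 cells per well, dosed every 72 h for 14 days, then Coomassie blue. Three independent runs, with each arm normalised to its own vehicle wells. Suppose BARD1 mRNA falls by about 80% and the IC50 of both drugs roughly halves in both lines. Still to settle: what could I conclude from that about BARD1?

Your two arms differ in more than BARD1. Guide positions 2–8 are the seed that Argonaute uses to recognise microRNA targets, so an unmodified siRNA carrying the miR-34a seed will also act as a miR-34a mimic. Your non-targeting control has a different seed and won't reproduce that activity. The miR-34a targets include BCL2, SIRT1, MET, CDK4/6 and E2F3, and repressing them can lower the threshold for apoptosis and reduce the expression of homologous recombination genes. Modest repression of several such targets could readily halve an IC50, so this effect is potentially as large as your whole result.

Normalising each arm to its own vehicle wells removes the baseline growth difference, but it doesn't remove a change in how cells respond to damage. Slower cycling can also shift an apparent IC50 in either direction. Agreement between the lines, drugs and assays doesn't help, because all share the same seed. Both lines are p53-mutant and should have little p53-driven miR-34a of their own, making added activity more likely to matter. The 80% knockdown shows that the siRNA reaches BARD1, without showing that this causes the sensitisation.

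You could therefore conclude that this siRNA sensitises both lines, but not yet that BARD1 protects them. BARD1's role with BRCA1 makes a real contribution plausible, especially for olaparib, but this design cannot separate it from the seed effect.

I would switch to at least two BARD1 siRNAs with different seeds that don't match known microRNAs, and confirm protein loss during early dosing. If you keep this one, add a C911 control, in which guide bases 9–11 are replaced by their complements to retain the seed while sparing BARD1. Then try rescue with siRNA-resistant BARD1. Sensitisation with the independent siRNAs, reversed by rescue, would support your hypothesis, whereas sensitisation by the C911 control would implicate the seed.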